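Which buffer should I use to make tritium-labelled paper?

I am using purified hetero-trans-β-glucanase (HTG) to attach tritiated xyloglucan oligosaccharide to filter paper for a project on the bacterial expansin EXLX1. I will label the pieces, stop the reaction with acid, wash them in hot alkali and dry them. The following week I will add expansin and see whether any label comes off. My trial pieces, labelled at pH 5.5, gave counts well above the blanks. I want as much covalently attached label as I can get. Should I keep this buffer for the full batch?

Yes, keep pH 5.5, which is HTG's optimum.

The optimum becomes a poor choice when expansin and HTG share a reaction and you want to measure how much one stimulates the other. That stimulation is insignificant at pH 5.5, moderate at 6 to 6.8 and strongest at 4.5. In that kind of experiment, you pick the pH that gives the best ratio of counts with expansin to counts without it.

Your expansin arrives a week after the HTG has been inactivated and washed away. The two proteins never work together, so there is no stimulation for the pH to hide. You simply need HTG to work well, and the ordinary procedure will do that.

1. Weigh out 20 mg pieces of alkali-treated, washed filter paper, including at least three for counting and three for blanks.
2. Give each piece 30 µl containing HTG, 1 kBq of labelled oligosaccharide, 0.15 M sodium succinate and 0.33 mg/ml bovine serum albumin, at a final pH of 5.5. The albumin is worth including because it appears to keep HTG from becoming immobilised on cellulose. Use inactive HTG for the blanks.
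3. Seal the vessels and incubate for 24 hours at 22°C.
4. Stop the reaction with 30% formic acid.
5. Remove noncovalently bound label with 6 M NaOH for 12 hours at 20°C, followed by 6 M NaOH for one hour at 100°C. Use alkali-resistant vessels and face protection, and follow your local rules for radioactive washings.
6. Rinse in running water overnight and dry the pieces.
7. Scintillation-count the reserved pieces and subtract the mean blank. This gives the attached label per piece and shows how uniform the batch is.

If you need more label, try more HTG or more radioactive oligosaccharide on a few pieces first. Choose the buffer for next week's release experiment separately, since it has no bearing on the labelling step.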